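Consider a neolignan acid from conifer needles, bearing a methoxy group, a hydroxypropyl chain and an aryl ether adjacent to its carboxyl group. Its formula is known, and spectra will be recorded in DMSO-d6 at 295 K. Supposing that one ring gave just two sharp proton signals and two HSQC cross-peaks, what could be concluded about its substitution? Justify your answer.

A good answer recognises that seeing two protons and excluding a third are different claims. Exchange between molecular states can widen one resonance beyond detection without disturbing its neighbours. The same rapid signal decay weakens cross-peaks, so HSQC offers no independent proof of absence.

Salvianolic-type acids with this ether arrangement can lose aromatic and oxymethine signals in DMSO-d6, possibly for that reason. Similar behaviour in the neolignan is only a suspicion, but it would make a trisubstituted ring appear tetrasubstituted.

As with those acids, the count sets a lower bound: the ring carries at least two protons. Check for couplings without partners, and balance C–H plus exchangeable protons against the formula. If there is a deficit, add a few microlitres of D2O and recount, then obtain HSQC and HMBC at about 328 K if it persists. Call the ring tetrasubstituted only when all the remaining hydrogens have been located elsewhere.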